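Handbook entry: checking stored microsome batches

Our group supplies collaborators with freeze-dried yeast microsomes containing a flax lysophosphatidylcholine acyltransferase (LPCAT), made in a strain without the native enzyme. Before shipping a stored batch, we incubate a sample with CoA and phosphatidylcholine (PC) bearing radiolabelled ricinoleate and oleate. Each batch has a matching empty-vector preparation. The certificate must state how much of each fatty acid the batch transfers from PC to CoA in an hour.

Above all, count the free fatty acids as well as the acyl-CoAs, and add them together. The yeast's thioesterases split ricinoleoyl-CoA roughly five times faster than oleoyl-CoA. Albumin (BSA) shelters oleoyl-CoA but hardly helps ricinoleoyl-CoA, and unlabelled carrier does not rescue it. A good batch will look almost inactive on ricinoleate if you discard the chloroform.

1. Incubate each acyl-CoA with the empty-vector preparation at the assay's BSA concentration. This shows how much product can survive, and it must be repeated for any new host or unusual fatty acid.
2. Deliver 9 nmol labelled PC to dried microsomes containing about 40 µg protein. Add 200 nmol CoA, 1 mg BSA and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2. Hold at 30 °C for one hour, so that batches are comparable.
3. Run an empty-vector tube alongside, because host phospholipases also liberate fatty acids.
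4. Run another tube with dithionitrobenzoic acid (DTNB) in excess over free thiols. It scavenges CoA, so CoA-dependent products should fall to traces. Simply leaving out CoA only halves release, as hydrolysis of the carrier supplies more.
5. Extract with acetic acid and chloroform/methanol. Save both layers and the protein precipitate, since most acyl-CoA travels with denatured BSA.
6. Resolve the chloroform layer by thin-layer chromatography and count each free acid. Nearly all the transferred ricinoleate will be here.
7. Wash the aqueous layer and precipitate three times with chloroform to remove stray lipid. Saponify, acidify, extract, separate and count to measure each acyl-CoA.
8. Certify each acyl group as transfer = (acyl-CoA dpm + free acid dpm − control dpm) / specific radioactivity, using the summed empty-vector counts as the control.

State on the certificate that the ricinoleoyl-CoA intermediate is inferred from CoA dependence and the stability check. Collaborators should not read the total as a yield of intact ester.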